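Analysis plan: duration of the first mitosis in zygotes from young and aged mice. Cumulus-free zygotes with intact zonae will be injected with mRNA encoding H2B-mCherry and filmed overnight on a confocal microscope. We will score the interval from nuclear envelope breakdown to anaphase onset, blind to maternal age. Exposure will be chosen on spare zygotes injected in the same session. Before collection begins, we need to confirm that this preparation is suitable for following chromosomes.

The preparation will stand as written. The zona pellucida becomes a concern when mouse zygotes are bathed in SPY555-DNA and SPY620-Actin, because removing it with acid Tyrode's beforehand reportedly makes those stains much brighter. Our label is translated inside the cell from injected mRNA, so no dye has to enter from the medium. Acid treatment would add handling risk with no expected gain. We will therefore leave the zona on, set an unsaturated exposure on the injected spares, and score mitotic duration in both age groups as planned.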